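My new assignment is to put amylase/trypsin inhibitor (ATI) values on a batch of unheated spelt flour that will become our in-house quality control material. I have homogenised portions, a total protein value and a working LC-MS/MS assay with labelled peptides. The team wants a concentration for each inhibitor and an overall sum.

Our usual hot propanol/Tris/DTT extraction with acetone precipitation looks exhaustive by protein yield, but it tends to under-recover 0.19, 0.53 and WASI without improving CM recovery. I would probably assign too low a total.

I expect more from two half-hour, room-temperature extractions of 50 mg flour, each using 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8. I will combine and vacuum-dry those for digestion. Wheat findings are mixed and spelt may differ, so I will compare both preparations in replicate, ATI by ATI, before assigning values.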